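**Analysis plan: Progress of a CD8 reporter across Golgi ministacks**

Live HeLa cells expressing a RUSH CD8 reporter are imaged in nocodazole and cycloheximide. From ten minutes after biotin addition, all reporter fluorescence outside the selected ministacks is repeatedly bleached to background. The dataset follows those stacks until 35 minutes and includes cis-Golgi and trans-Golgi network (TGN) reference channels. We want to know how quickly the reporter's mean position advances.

We will calculate the background-subtracted centre of mass in every frame and use it directly, scaling the cis marker to 0 and the TGN marker to 1.

This readout can stall misleadingly when fluorescent cargo keeps arriving from the ER, because a replenished cis pool offsets cargo accumulating in the TGN. Here, bleaching makes later arrivals invisible. The measured molecules form a cohort with no fluorescent influx, so the standard analysis applies without an extended chase, immunogold counts or a furin assay.

We will plot position against time for each stack, fit a slope over the rising portion, and average the slopes within cells. Rates will be reported in axis units per minute, with uncertainty calculated across independent experiments. Frames with too little signal for localisation will be excluded. Conclusions will concern the mean progress of cargo remaining in the stack, without assigning a budding site.

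Because transport findings are inconsistent across laboratories, the analyst should check in these recordings that ER signal stays at background and that individual profiles remain compact.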